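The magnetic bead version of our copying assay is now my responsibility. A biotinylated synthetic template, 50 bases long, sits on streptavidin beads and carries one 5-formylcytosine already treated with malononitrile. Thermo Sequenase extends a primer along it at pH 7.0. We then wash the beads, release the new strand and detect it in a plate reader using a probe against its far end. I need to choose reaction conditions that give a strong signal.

Only strands that get past the adduct will light up, and the plate reader won't tell me where the others stopped. What decides whether they get past? Tethering the template doesn't remove the enzyme's choice between A and G at that site. Both go in at neutral pH, but extension falters after A. If I topped up dATP on the grounds that the adduct is normally read as T, I would lose signal and might blame the beads.

So I'll tilt the supply towards G. My mix will have 150 µM dGTP, 75 µM dCTP, 75 µM dTTP and only 37.5 µM dATP. Insertion at the adduct is slow, so I'll allow two hours at 60 °C and keep the beads suspended.

These amounts rest on limited work with short synthetic DNA, and I should verify them on a surface. I'll include equal-dNTP wells and put some released product from both conditions on a denaturing gel. If a heavy stall persists, I'll shift further towards dGTP, provided scarce dATP doesn't introduce stops opposite ordinary Ts. I won't assume that every strand finishes.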